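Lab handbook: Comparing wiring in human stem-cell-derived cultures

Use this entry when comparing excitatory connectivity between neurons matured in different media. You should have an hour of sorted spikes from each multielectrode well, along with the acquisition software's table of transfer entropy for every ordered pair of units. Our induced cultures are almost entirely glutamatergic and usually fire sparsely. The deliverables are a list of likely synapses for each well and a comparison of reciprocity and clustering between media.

1. Split the high scores by correlation sign, and keep only positive pairs. Binarize the trains, tabulate the source's state against the target's next state, and take the sign of n11·n00 − n10·n01, where n counts each combination and 1 means firing. Transfer entropy also rewards predicting silence, so even glutamatergic cultures can yield many high-scoring, anticorrelated, mostly unconnected pairs. Removing them can increase the yield severalfold at equal precision.

2. Confirm the lag before deleting anything, because real synapses can look negative at the wrong one. If timing is precise and delays vary, scan with roughly 1 ms bins and take the sign at each pair's cross-correlation peak. Combining this with the other steps is untested, so simulate it first.

3. Plot unsigned score against correlation and record the tail's negative fraction. A small fraction means filtering will help little. Never label negative pairs inhibitory, since absent excitation can look similar.

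4. Raise retained scores to the power that minimizes skewness, which limits the influence of extremes.

5. Regress them on background and keep the residuals, to discount broadly coordinated cells. Background is the source's mean outgoing score times the target's mean incoming score, excluding the pair itself.

6. Divide each residual by sqrt(max(v, median v)), where v is the product of the source's outgoing and target's incoming residual standard deviations. This makes cells comparable, though the gain is usually modest.

7. Choose bins, lags and thresholds in simulations resembling our wells, because the evidence covers only one model design. At 40–80 ms, score target firing in the same or next bin. Check each step by counting connections at fixed precision, and measure recovery against synapses whose target ever fired within that two-bin window.

8. Compare media at matched edge density, remembering that same-bin information scores can inflate reciprocity and clustering. Report all edges as candidates.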